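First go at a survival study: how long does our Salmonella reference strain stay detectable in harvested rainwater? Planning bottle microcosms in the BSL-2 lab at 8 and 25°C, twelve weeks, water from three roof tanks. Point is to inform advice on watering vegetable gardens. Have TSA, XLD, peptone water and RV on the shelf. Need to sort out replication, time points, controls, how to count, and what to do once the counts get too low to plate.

I'd run three bottles per tank at each temperature, giving 18 test bottles, and follow them by plating and then enrichment. The tanks are your real replicates, so keep their water separate.

1. Use 1 L of fresh, unsterilised water per bottle, loosely capped in the dark, since native microbes drive much of the die-off. Record pH, turbidity and conductivity.
2. Include an uninoculated bottle per tank and temperature, as birds can contribute Salmonella. Inoculated, filter-sterilised water is a useful extra for showing how much loss is biological.
3. Wash an overnight culture twice to avoid adding nutrients, and inoculate to about 100,000 CFU/mL.
4. Mix and sample on days 0, 1, 2, 4, 7, 10 and 14, then weekly to week 4 and fortnightly to week 12. Expect faster decline at 25°C.
5. Spread 0.1 mL of tenfold dilutions in duplicate and incubate for 24 hours at 37°C. XLD undercounts injured cells and TSA grows the background flora, so use XLD freshly overlaid with a thin layer of TSA. Confirm a few colonies each time.
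6. As counts approach a few hundred per mL, spread 1 mL across three plates. Below about 10 per mL, use a three-tube MPN with 10, 1 and 0.1 mL in buffered peptone water (double strength for 10 mL). Incubate overnight, transfer 0.1 mL to 10 mL RV for 24 hours at 41.5°C, and streak on XLD. At each transfer, also streak the peptone straight onto XLD, since RV can miss Salmonella from water, possibly because stressed cells don't tolerate it. Score a tube positive if either route gives a confirmed isolate. The gain in rainwater is uncertain and background flora may overgrow direct plates, so record the routes separately to check.
7. Once the MPN is negative, enrich 100 mL in an equal volume of double-strength peptone, with a low-level positive control. Call a bottle undetectable after two consecutive negatives by both routes.

A two-week pilot with one tank will save you guessing dilutions. Report time to each log reduction along with detection limits, because time to disappearance depends on the starting dose. For the garden advice, remember that wild strains may outlast yours and that real tanks can be recontaminated whenever it rains.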